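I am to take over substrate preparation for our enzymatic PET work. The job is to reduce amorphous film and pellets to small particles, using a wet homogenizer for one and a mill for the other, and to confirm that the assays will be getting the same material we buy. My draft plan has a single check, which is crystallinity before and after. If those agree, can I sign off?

I can't sign on that basis. Film homogenized in water for a long time keeps about the same crystallinity but loses mobile amorphous material and gains rigid amorphous material. Pellets milled without pre-freezing also become richer in the rigid kind while remaining noncrystalline.

Do I need to know why? For the pellets, heat from friction is the probable explanation, but I can't treat it as settled. Nor does my plan rest on it. The film changes even in water, so I have to measure either way.

I'll calibrate the differential scanning calorimeter for heat capacity and run each product beside its source. Only the first heating is useful, since a melt forgets its past. The glass-transition step belongs to the mobile portion alone, so its height over 0.405 J/(g·K) gives that fraction. Melting enthalpy less the size of the cold-crystallization enthalpy, over 140 J/g, gives crystallinity. One minus both is the rigid fraction. A shorter step at equal crystallinity tells me that mobile polymer has stiffened.

The pellets will go into liquid nitrogen before the mill, and I'll sign off on a three-fraction description of every batch, frozen ones included.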